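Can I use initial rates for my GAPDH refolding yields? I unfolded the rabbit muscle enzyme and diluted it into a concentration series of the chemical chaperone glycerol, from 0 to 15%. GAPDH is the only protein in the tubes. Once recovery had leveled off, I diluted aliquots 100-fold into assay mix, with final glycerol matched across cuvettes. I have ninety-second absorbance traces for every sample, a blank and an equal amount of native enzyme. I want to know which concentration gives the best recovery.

Yes, initial rates are appropriate here. Fit the early linear part of each trace and calculate yield (%) = 100 × (initial sample slope − blank slope)/(initial native slope − blank slope). Then plot yield against the glycerol concentration used during refolding, ideally with independent replicates.

Early slopes become misleading when a protein chaperone, such as trigger factor, reversibly holds nearly folded subunits. It travels into the assay with them and keeps rebinding them, which delays their assembly into active enzyme. Activity can then climb for ten minutes or more, with longer delays at higher doses. In that situation you would record past the lag and fit the steepest straight segment.

Your tubes contain no protein besides GAPDH. Despite the name "chemical chaperone," glycerol acts through its effects on the solvent and does not hold subunits in a complex. Recovery had also finished before you sampled, so there is no bound pool waiting to assemble. Give the traces the usual glance for linearity, and use the data you already have.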